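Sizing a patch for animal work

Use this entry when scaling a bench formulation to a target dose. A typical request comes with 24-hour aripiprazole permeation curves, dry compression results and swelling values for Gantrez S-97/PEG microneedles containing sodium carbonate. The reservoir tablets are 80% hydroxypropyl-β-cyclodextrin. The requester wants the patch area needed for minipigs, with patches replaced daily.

1. Confirm intact removal before calculating area. Cyclodextrin-rich tablets can make this gel leave tips in skin despite good dry strength.
2. Run the actual patch in excised skin for 24 hours, because evidence is limited. Include controls with glucose replacing cyclodextrin to reveal unrelated damage.
3. Magnify the needles and unwiped skin, since fragments can resemble drug deposits.
4. If only cyclodextrin causes loss, switch to citric-acid-crosslinked PVA/PVP, which tolerates it better, and retest.
5. Size the patch using permeation from an intact pairing, because changing gels can change delivery.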